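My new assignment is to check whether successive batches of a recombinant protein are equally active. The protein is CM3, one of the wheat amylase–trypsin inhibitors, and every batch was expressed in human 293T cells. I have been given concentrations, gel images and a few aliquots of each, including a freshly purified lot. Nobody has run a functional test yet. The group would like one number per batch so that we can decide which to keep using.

A quick amylase or trypsin result could condemn every batch as dead, including the fresh one. Human-cell CM3 can lack both activities from the outset, and so can Pichia-made CM3, CM1 and 0.19. A flat curve would tell me nothing about batch quality and would not establish misfolding.

I should begin with α-glucosidase, the target with the best support for CM3 from this host. That support is limited, so the fresh lot must first show dose-dependent inhibition, with acarbose as a positive control and a mock purification as a negative one. If it fails, I will try the enzyme from another source.

After putting all batches into the same phosphate buffer at pH 6.8, I will preincubate dilutions with yeast α-glucosidase for 10–15 minutes at 37 °C. Then I will add p-nitrophenyl-α-D-glucopyranoside at or below Km and record slopes at 405 nm. With blanks subtracted, inhibition equals 1 − (sample slope / buffer slope). Each batch's number will be 100 × IC50(fresh lot) / IC50(batch). Any folding questions need a separate method, such as circular dichroism.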